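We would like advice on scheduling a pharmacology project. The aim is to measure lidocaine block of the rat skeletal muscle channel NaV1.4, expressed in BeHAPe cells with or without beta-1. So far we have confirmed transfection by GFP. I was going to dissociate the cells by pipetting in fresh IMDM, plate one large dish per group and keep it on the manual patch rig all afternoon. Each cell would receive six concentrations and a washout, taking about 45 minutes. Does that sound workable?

A quick run of that plan could blame lidocaine for current lost as the cell deteriorates, if you obtained seals at all. BeHAPe cells bleb in fresh medium and under pipetting shear, and blebs can prevent gigaohm seals. Beta-1 does not rescue this. They also keep good morphology for only about 30 minutes in bath solution. The most important changes are conditioned medium and low shear.

1. Begin over a week ahead. Grow BeHAPe cells to confluence in IMDM with 10% serum and culture them for another week. Filter the medium at 0.22 µm and store it at 4°C.
2. Use diploid cells, which are larger. Sort them by forward and side scatter, avoiding Hoechst, which is toxic to them.
3. Reverse-transfect with your constructs and GFP, expecting roughly a third to turn green.
4. After 24 hours, lift with Versene, then wash and resuspend in conditioned medium.
5. Immediately pass the suspension through 10 µm nylon mesh, then pipette gently and sparingly. A 40 µm strainer lets clusters through.
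6. Plate in conditioned medium across several 35 mm tissue-culture dishes, trying several dilutions so that cells stay isolated overnight.
7. Record 12–16 hours later, within 36–48 hours of transfection. Move only one dish into bath solution at a time, and choose smooth cells of similar fluorescence.
8. Fit sealing, stabilization, drug and washout into 30 minutes. Test one or two concentrations per cell, expect perhaps one cell per dish, and build the curve across cells. Include vehicle recordings of equal length.

If blebs are widespread, check the medium, pipetting and bath time first. These measures help only partly and rest on qualitative observations from one laboratory. Versene and overnight recovery have no reported comparison with alternatives. Run a pilot day to learn your yield before booking the full series.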